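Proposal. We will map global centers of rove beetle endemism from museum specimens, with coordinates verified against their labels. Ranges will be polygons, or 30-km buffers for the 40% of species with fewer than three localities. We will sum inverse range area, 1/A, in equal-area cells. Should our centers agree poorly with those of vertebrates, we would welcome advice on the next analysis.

Review. Most readers would blame misplaced records, but your coordinates are verified. I would look at the denominator, which reflects both biology and how much is known. An index with two inputs can single out a group through the wrong one. Yeast that merely grow slowly add little volume before committing to division, and so appear to lack a brake on division although their timing is normal.

A seldom-collected beetle likewise has a small mapped range whether or not it is restricted. I suspect that collecting sites would become hotspots, as they do for ants, and that you would read the mismatch as distinctive beetle biogeography.

Check for buffer-sized peaks against a smoothed map of record density. Suppressing these takes damping far above buffer size, so try 1/(A + 60,000 km²), alongside widely spaced constants from zero to 120,000. That starting value was judged by eye for ants, and flightless beetles may need less. Use the smallest that fades the isolated peaks while preserving small centers backed by good surveys.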